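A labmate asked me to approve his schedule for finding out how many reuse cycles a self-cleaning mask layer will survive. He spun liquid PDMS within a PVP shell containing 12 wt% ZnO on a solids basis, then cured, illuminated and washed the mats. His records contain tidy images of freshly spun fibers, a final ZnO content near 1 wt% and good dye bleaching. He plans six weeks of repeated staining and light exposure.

Before counting cycles, he needs to measure airflow through a washed piece. Curing silicone inside a ZnO-bearing shell can yield a practically sealed film, and tidy early images, low residual ZnO and good bleaching are all compatible with that outcome. If it is sealed, he should remake the layer with ZnO-free PVP, cure it for 24 hours at 100 °C and wash it three times with ethanol. He can then graft ZnO from a 0.1–0.35 mg/mL isopropanol suspension (365 nm, 5 mW/cm², two hours), rinse and dry. Only breathable pieces merit lifetime testing.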